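Measuring a drug in its target organ is supposed to confirm that the dose arrived. With a drug that slowly releases carbon monoxide, however, mice can benefit while tissue levels show no detectable rise. The body's own plentiful, fluctuating stock probably hides the addition. Any assay that counts background along with the quantity of interest risks such a disappointment.

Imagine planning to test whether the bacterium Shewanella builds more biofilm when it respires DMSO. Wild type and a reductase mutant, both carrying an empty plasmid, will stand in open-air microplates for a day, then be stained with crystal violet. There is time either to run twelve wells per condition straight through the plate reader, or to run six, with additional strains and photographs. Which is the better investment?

The reader reports a grand total, and totals understate proportional changes confined to one ingredient. Extra repeats improve precision but leave that understatement intact. Here the film on the oxygen-poor bottom is the drug's contribution, and the ring at the waterline is the body's stock. A thick ring could make wild type and mutant seem alike, wrongly clearing the enzyme of any role. Pharmacologists must turn to biological responses, whereas microbiologists can simply look at the two deposits.

Take the second option. DMSO can promote attachment chiefly at the bottom, and an empty plasmid can boost the ring enough to bury a twofold effect, for reasons still unknown. Make the additional strains plasmid-free wild type and mutant, grown with and without DMSO. After staining and drying, photograph each well from the side and from beneath, and score ring and bottom individually before dissolving them.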